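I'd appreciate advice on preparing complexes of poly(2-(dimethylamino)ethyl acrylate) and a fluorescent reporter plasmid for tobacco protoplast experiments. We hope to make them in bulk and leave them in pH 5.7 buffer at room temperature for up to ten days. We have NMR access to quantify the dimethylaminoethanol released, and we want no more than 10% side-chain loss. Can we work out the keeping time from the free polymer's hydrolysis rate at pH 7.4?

Measure early loss in the actual complexes at pH 5.7. For the uncomplexed hydroxyethyl acrylate copolymer, even pH 5 slows hydrolysis only about tenfold relative to 7.4, far short of the calculated 250-fold, and loss is quickest initially. Plan on both effects in your complexes. Quantify the released fraction x against an internal standard, take the initial slope k1 of −ln(1 − x) versus time, and set the hold at 0.105/k1. Use that time if complexes aged that long show less than 8% loss, allowing for NMR error. Otherwise, prepare them more often.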